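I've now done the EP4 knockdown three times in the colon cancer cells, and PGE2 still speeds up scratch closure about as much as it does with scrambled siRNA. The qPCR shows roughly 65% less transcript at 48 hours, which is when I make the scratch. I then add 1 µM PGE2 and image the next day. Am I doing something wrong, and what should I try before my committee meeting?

Probably nothing is wrong with your technique. Most likely enough EP4 remains to respond, since 65% knockdown is partial and 1 µM PGE2 is saturating. Alternatively, another receptor, particularly EP2, carries the response. I'd work in this order:

1. Test antagonists in untransfected cells. Pretreat for 30 to 60 minutes with an EP4 blocker (ONO-AE3-208, 1 µM), an EP2 blocker (PF-04418948, 1 µM) or both, then add 100 nM PGE2. A block by the first points to inadequate knockdown, by the second to EP2, and only by both to redundancy. If nothing blocks, look at EP1 and EP3.
2. Compare scrambled and knockdown cells at 1, 10, 100 and 1,000 nM PGE2. Partial knockdown may only show at lower doses.
3. If EP4 is implicated, try two independent siRNAs, aiming above 80%, and scratch at 72 hours to allow protein turnover. Check knockdown at the imaging time too. CRISPR is the fallback.

Use low serum throughout, or mitomycin C, so that proliferation doesn't pass for migration.

If time is short, do the antagonist experiment. You can already tell your committee that the PGE2 effect is reproducible and survives partial knockdown, which leaves EP4's role open.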